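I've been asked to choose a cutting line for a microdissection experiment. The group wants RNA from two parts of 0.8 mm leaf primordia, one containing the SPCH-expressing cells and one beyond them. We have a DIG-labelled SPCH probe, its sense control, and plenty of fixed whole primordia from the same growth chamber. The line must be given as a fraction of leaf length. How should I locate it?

The upper piece is defined by something not being there. A region can look empty simply because its few occupants fall below what the method detects, so the way I visualize the probe could decide where we cut.

My habit would be alkaline phosphatase with NBT/BCIP. That shows the dense basal SPCH zone, but it can fail to show dispersed cells above it, probably because it's less sensitive. I'd draw the line too near the base. Tissue where SPCH still overlaps MUTE would go into the supposedly SPCH-free tube, and we might blame the resulting reads on sloppy cutting. Nor can I just add a standard margin, since the shortfall has no established size and may be negligible in some species.

I'll map individual cells with tyramide fluorescence, then, although there's only one gene. That means a peroxide quench and block, mouse anti-DIG, peroxidase-conjugated goat anti-mouse, and Alexa Fluor 488 tyramide, titrated against the sense probe. After two days in 1% Calcofluor White in ClearSee, I'll take full-length confocal stacks of a dozen or more primordia. I'll divide each positive cell's distance from the base by primordium length and put the line above the highest. If positives run to the tip, I'll tell the group that no such line exists at this stage.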